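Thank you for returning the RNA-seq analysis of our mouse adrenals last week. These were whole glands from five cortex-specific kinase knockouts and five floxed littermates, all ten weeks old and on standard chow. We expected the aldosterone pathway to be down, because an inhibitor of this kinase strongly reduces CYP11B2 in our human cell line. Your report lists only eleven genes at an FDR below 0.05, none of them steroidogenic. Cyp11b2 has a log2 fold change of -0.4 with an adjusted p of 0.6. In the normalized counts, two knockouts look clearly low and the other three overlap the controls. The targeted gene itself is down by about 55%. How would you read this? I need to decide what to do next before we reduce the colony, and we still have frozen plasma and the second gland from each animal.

I would read this as inconclusive, and keep the breeders for now. The glomerulosa is a small part of the gland and Cyp11b2 varies considerably between mice, so five per group could easily miss a real reduction of the 25% estimated here.

The 55% drop in the target could reflect complete cortical deletion with expression remaining in other cells, or incomplete recombination. Plot Cyp11b2 against residual target expression for each mouse, ideally using reads from the floxed exon. If the two low animals have the best deletion, that supports a real effect. Check their sex too, since an aldosterone phenotype can be confined to females and diluted by pooling with males. Also check collection batch and glomerulosa markers such as Dab2, since trimming fat can strip the outer cortex. Keep all five in the main analysis.

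Next, measure plasma aldosterone and renin, plus corticosterone if volume allows. High renin with normal aldosterone would suggest compensation, which your cell line lacks. Section the second glands for CYP11B2 staining and detection of the kinase or deleted exon, as this will tell you more than further bulk RNA.

If deletion is good, challenge a new cohort with one to two weeks of low-sodium chow, using roughly eight to ten per genotype for each sex tested. Include females and analyze the sexes separately. If aldosterone and renin still match controls, consider redundancy, a species difference or an off-target inhibitor effect, and test the last by knockdown in your cells.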